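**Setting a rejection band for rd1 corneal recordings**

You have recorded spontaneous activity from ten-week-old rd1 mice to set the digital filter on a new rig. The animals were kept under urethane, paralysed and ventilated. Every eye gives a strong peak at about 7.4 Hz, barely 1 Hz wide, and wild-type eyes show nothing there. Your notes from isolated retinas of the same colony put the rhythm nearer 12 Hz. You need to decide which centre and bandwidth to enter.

Repeat the measurement under ketamine/xylazine, and take the settings from those animals alone. Urethane makes the rd1 peak slower, taller and about 4 Hz narrower, so a convincing spectrum yields the wrong filter. With ketamine/xylazine it should lie at 10-15 Hz and span about 5 Hz. Removing the paralysis or ventilator will not help, as neither causes the shift.

**Anaesthetise.** Give ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally. Top up with 10% ketamine doses before the effect fades at about an hour. Do not add diazepam or other benzodiazepines, which can suppress the rhythm. Isoflurane and barbiturates are doubtful substitutes because they too strengthen GABA-A signalling.

**Manage breathing.** Unassisted breathing is adequate for rd1, since its 1-3 Hz artefact lies well below the peak. If paralysis is essential, secure surgical anaesthesia and ventilation before injecting pancuronium (0.4 mg/kg intraperitoneally). Follow a top-up schedule established without paralysis, track heart rate throughout and supplement at any hint of arousal.

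**Acquire.** With the head fixed and whiskers taped back, collect corneal signals in the dark, using a 0.1-500 Hz passband and 2 kHz sampling.

**Fit.** Cut five-second epochs, filter them at 1-45 Hz, drop those with artefacts and average the spectra by eye. Model log power as an aperiodic background plus Gaussians. Read the centre from the Gaussian mean, and multiply its standard deviation by 2.355 for the full width at half maximum.

**Set the band.** Enter the median centre across mice, probably 11-13 Hz. Enlarge the median width to cover the scatter of centres, expecting at least 5 Hz.

**Confirm.** The new peak should be missing from wild-type eyes and independent of breathing and pulse. Evidence for these values is modest and excludes awake mice, so trust your own fits and keep the band editable. Urethane remains acceptable for merely detecting an oscillation.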